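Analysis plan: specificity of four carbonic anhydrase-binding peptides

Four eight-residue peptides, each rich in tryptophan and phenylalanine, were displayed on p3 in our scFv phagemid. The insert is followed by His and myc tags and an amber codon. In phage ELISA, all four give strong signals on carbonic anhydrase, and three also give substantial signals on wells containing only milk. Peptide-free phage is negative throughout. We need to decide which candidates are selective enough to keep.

No candidate will be classed as nonspecific until it has been retested on a minimal spacer. A hydrophobic peptide joined to a long tagged linker can bind blocked wells even when the peptide is selective. Peptide-free phage lacks that combination and cannot exclude this.

We will delete the tags and amber codon by inverse PCR, leaving signal peptide, candidate, three alanines and p3. Original and shortened constructs will be matched for virion concentration and titrated on target-coated and milk-only wells, alongside peptide-free phage from both vectors. Detection will use anti-phage antibody.

Target and background curves will be plotted separately and interpreted as follows:

- If background falls and target binding persists, we will keep the candidate in the short vector.
- If background remains, we will investigate binding to plastic and milk components.
- If target binding disappears, we will lengthen the spacer.

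Evidence for this effect is narrow, so each candidate gets its own paired comparison. Improvement will not be attributed to length alone, because the deletion changes several features. Retained candidates will be confirmed as synthetic peptides on their intended support.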